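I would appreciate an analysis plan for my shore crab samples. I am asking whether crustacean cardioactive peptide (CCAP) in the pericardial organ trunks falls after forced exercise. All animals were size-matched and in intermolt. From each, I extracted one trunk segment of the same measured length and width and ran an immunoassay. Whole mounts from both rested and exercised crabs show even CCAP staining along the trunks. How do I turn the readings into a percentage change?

An extract contains only the hormone in the tissue that was recovered, so the hormone's distribution determines how much dissection matters. When a peptide is concentrated in easily lost regions, as ecdysis-triggering hormone is on the bars of these organs, a small tear can imitate almost complete emptying. A widespread reference peptide will miss that loss.

Your staining shows that CCAP is even along the trunks in both groups. Equal segments are therefore comparable, and a slightly different cut cannot remove a disproportionate share. You can use the ordinary calculation.

Check that the readings lie within the standard curve, correct for dilution, and express them as pmol per segment. Average within each group, counting each crab once. Then calculate the percentage decrease as 100 × [1 − (exercised mean / rested mean)]. Obtain a confidence interval by resampling crabs within groups.

Report the segment dimensions and present the result as the net change in trunk CCAP content. No additional dissection control is needed for that conclusion.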